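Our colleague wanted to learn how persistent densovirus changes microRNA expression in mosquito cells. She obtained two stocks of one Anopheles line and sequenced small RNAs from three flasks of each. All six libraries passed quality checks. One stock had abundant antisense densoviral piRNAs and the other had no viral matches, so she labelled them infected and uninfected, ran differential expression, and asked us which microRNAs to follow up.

The candidate list has to wait, because the uninfected label has no support yet. Cells can carry densovirus persistently without turning its RNA into detectable small RNAs, even when another stock of that line does so abundantly. She may be comparing two infected cultures. Replicate flasks would share this behaviour, and quality checks only establish that the libraries are sound.

She should first test both stocks by RT-PCR, using random-primed cDNA from total RNA, two viral amplicons, a host gene, and positive and blank controls. Untreated, DNase-treated and RNase-treated aliquots will identify the template: transcripts survive DNase and need reverse transcriptase, whereas DNA survives RNase. She should also plot the piRNAs by position and strand. If they cluster in one segment, they might come from an integrated fragment, and her amplicons should lie outside it.

If both stocks prove positive, she needs a new control that tests negative, and her present list describes only differences between stocks. Either way, her sample sheet should give infection status and small RNA response separate columns.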